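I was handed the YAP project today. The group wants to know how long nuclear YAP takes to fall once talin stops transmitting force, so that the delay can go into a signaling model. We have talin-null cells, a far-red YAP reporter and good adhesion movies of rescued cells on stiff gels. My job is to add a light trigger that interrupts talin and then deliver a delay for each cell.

Every delay depends on knowing when talin actually lets go. My first thought was PhoCl, but I cannot count on tension pulling its fragments apart promptly, even with harsh violet light. I could end up attributing a sluggish trigger to YAP.

AsLOV2-Zdk2 suits me better, because this noncovalent bond lasts minutes at talin's loads and opens with dim blue pulses. Reconnection would blur my starting time, so I want V416L, which rebinds roughly threefold more slowly than wild type.

I'll divide talin-1 after residue 447, putting mCherry–AsLOV2 after the head and Zdk2–YPet before the rod. Only cells with both chains should spread in the dark. I'll monitor them at 514 and 561 nm, keep 488 nm off, and repeat 458 nm pulses from about 3 mW/cm² with four scan iterations.

Time zero will be when the rod starts sliding away from the head. Light-insensitive AsLOV2 cells will get the same exposure. I also need to check that reporter imaging leaves the pair bound, and to record area, since collapse itself could affect YAP.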